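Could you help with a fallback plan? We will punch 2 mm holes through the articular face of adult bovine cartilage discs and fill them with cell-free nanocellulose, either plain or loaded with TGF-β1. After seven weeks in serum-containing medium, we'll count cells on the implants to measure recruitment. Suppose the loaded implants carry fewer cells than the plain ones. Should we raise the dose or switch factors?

Consider first that a cell could end up on your implant for more than one reason, and you would count it the same way regardless. Whenever two processes add to one tally, the group with more of the unwanted process seems to excel at the wanted one. Psychologists score exploration as choosing the less valuable of two options, yet after the rewards are swapped, someone who merely clings to an old favourite scores as adventurous.

Your unwanted process may be tissue decay. During long culture, cartilage can lose its surface film, the lamina splendens, and chondrocytes seem to spill from the loosened matrix. TGF-β1 can reduce that loss. Your controls could thus lead because they are deteriorating, and you would abandon a protective factor.

Findings vary between laboratories, so see whether this happens in your discs before changing either dose or factor. In each vertical section that you count, grade the whole surface blind: 0 for smooth, 1 for loss of the lamina splendens, 2 for moderate erosion and 3 for complete surface loss. Include freshly fixed discs. Compare counts both overall and at similar grades. If the loaded group has fewer cells and smoother surfaces, report possible protection and leave attraction open.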